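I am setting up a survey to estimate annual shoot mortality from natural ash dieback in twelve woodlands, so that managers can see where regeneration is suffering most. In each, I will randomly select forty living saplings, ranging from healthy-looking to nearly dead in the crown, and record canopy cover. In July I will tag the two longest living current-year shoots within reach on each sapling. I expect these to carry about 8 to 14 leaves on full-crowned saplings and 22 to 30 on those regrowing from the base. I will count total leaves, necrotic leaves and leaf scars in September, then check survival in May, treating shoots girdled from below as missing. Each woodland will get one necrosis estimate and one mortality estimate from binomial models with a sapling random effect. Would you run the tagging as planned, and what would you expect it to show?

Random selection protects you from choosing conspicuously sick saplings, and the random effect allows for two shoots sharing a plant. Counting scars keeps fallen leaves in the record, and by May you should generally be able to distinguish dead shoots from living ones.

Your leaf counts, though, suggest that the tagging rule picks two different kinds of shoot. On a full-crowned sapling, the longest living shoots are part of the crown. On a nearly dead one, they are vigorous basal sprouts, supplied by an established root system and carrying two or three times as many leaves. Such sprouts can keep producing leaves well after ordinary shoots have set bud. By September, their youngest leaves have had less exposure to spores and less time to develop lesions, so a devastated sapling could return a low necrotic fraction.

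That need not mean better survival. The fungus enters shoots through leaf stalks, so extra leaves also offer extra routes in. I cannot tell which effect will dominate, but either way each woodland's estimate will partly reflect its proportion of resprouting saplings. A random intercept does not separate that systematic difference from disease pressure.

The girdling rule adds a bias whose direction is clearer. Excluding those shoots makes sense if you want deaths caused by infection through a shoot's own leaves. For managers, a shoot killed by a dieback lesion lower down is still lost regeneration. If twenty of eighty shoots die directly and twenty are girdled, you would report 33% mortality when half had died.

As written, I would expect the survey to understate mortality, probably most in badly affected woods, and possibly to rank the woods wrongly. I am fairly confident of the undercount, but less so of the ranking. I would make two changes before July. Sample crown and basal shoots as separate classes, choosing randomly within each and reporting each beside the proportion of saplings reduced to regrowth. Then count shoots girdled by dieback as deaths when you return in May.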